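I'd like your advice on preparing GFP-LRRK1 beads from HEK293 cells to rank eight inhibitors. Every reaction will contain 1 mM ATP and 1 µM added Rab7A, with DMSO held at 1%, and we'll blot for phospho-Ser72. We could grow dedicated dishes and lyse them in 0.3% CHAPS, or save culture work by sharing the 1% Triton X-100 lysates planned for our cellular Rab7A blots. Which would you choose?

Solvent effects often confuse inhibitor comparisons, but your constant DMSO concentration puts all eight on an equal footing.

Sharing would make one extract serve two measurements with different needs. A direct blot needs proteins brought into solution with their modifications intact, whereas an enzyme assay needs something that can still catalyse a reaction. A buffer can do the first job very well and the second badly, with no warning from the yield.

Your two buffers divide along just that line. Triton extracts about twice as much total and phosphorylated Rab7A as CHAPS, and recovers a similar amount of LRRK1, but the captured kinase has low activity. Why is unsettled, although it might lose a multimeric arrangement that it needs. With shared lysates, your uninhibited signal would start closer to background. Partial and complete inhibition would be harder to tell apart, and compounds of different potency could look alike.

Grow the dedicated dishes. LRRK1 from 0.3% CHAPS, like that from 1% digitonin, performs more like recombinant enzyme. Lyse on ice for 10–20 minutes with fresh phosphatase and protease inhibitors, clarify, and allow 10 µL of nanobody beads per milligram of lysate for two hours in the cold. Use no Triton in any wash. Before committing the compounds, check that the DMSO-only signal stands well above that of kinase-inactive LRRK1. Keep the Triton lysates for your cellular blots, and run the entire inhibitor series on the CHAPS preparation.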